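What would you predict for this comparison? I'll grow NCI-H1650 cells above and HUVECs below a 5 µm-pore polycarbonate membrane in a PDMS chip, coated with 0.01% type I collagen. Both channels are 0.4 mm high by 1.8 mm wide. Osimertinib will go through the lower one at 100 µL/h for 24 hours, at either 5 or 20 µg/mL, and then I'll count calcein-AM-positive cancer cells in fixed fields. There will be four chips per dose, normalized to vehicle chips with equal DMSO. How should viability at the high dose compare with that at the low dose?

I'll start by converting the doses, which are roughly 10 and 40 µM. Over 24 hours, 2.4 mL carries 12 or 48 µg into each chip. Osimertinib is lipophilic, so some will disappear into the PDMS and tubing. But assuming a channel 1 to 2 cm long, its contents are replaced roughly every 4 to 9 minutes. Losses would have to be severe, perhaps 80 to 90%, to pull the high dose out of the acutely toxic range. With continuous replenishment of a largely protonated drug, I expect a smaller loss that preserves the dose order.

Next the drug crosses the HUVECs and membrane. Could the membrane hold it back? The pores are thousands of times wider than the molecule, and at typical thickness and porosity the membrane resists diffusion about as much as 0.1 to 0.2 mm of medium. That means equilibration over minutes to tens of minutes, whereas it would need many hours to matter. Osimertinib crosses cells readily, and the high dose will probably damage the endothelium anyway.

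Once it reaches the cancer cells, both doses should saturate mutant EGFR, so I wonder whether they could look alike. However, H1650 cells lack PTEN and die reluctantly after EGFR inhibition alone, especially within a day. Rapid killing at these concentrations is largely off-target and rises steeply from around ten to tens of micromolar, leaving room for a difference. Dead cells then lose calcein signal or detach, and either outcome lowers the count in a fixed field.

I predict clearly lower viability at 20 µg/mL than at 5 µg/mL. As a rough estimate, the low dose might leave 40 to 80% of the vehicle count and the high dose under a quarter, possibly almost none. I would read that gap as dose-dependent cytotoxicity, without attributing it to stronger EGFR inhibition.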